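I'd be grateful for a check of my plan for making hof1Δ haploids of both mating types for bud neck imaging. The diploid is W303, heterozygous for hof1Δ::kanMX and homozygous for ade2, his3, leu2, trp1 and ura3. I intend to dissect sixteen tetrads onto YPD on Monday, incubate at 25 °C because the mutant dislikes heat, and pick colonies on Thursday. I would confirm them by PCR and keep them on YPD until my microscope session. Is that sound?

Use supplemented synthetic glucose medium in place of YPD, both for the dissection and for keeping the strains. In W303, hof1Δ spores can all die on YPD at 25 °C, even though most grow on synthetic medium at that temperature. Your plan could therefore leave you with only wild-type colonies and the false impression that the deletion is lethal. The reason for the difference between the media is unknown.

Here is how I would proceed.

1. Prepare plates containing, per litre, 6.7 g of yeast nitrogen base with ammonium sulfate and without amino acids, 20 g of glucose and 20 g of agar. Add adenine, histidine, leucine, tryptophan and uracil at your usual concentrations, or a complete supplement mix that includes all five.

2. Digest the asci as you normally would and dissect your sixteen tetrads directly onto these plates. Don't germinate the spores on YPD first.

3. Incubate at 25 °C. You are right about the heat, as the mutant spores fail at 30 °C and above even on synthetic medium. Simply putting YPD plates somewhere cooler than 25 °C would save only some of them.

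4. Look on Thursday, but allow up to a week before scoring any position as empty. Expect most mutant spores to grow, making smaller colonies than their wild-type sisters.

5. Patch the colonies onto fresh synthetic plates at 25 °C, taking care to include the small ones. Confirm the deletion by PCR and determine the mating types. Save a few wild-type sisters on the same medium as imaging controls.

6. Leave YPD out of the maintenance step as well. Recovered mutants grow extremely slowly on it and substantially better on synthetic medium.

Pour the synthetic plates before Monday, and keep your confirmed haploids on that medium at 25 °C until the microscope session.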